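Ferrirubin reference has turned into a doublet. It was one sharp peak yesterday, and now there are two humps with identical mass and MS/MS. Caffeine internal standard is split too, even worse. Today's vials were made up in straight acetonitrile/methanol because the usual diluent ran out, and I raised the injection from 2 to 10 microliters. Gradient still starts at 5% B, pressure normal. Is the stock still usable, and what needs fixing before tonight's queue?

The stock is almost certainly fine. Caffeine splitting too points to the injection: 10 microliters of strong solvent at 5% B carries part of the sample down the column before it can focus.

- Remake the vials in starting mobile phase, or water with about 5% acetonitrile, and return to 2 microliters.
- To rescue today's vials, dilute fivefold with water and inject 10 microliters, which loads the same amount as 2 microliters undiluted. Dilute further if caffeine still looks broad.

Inject one reference before starting the queue, and go ahead if both peaks are sharp. If both still split in weak diluent at 2 microliters, reseat the inlet fitting and replace the guard, then try another column.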